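Only a few bases in a ribosomal gene separate some genera of freshwater bacteria. If the reference sequences are slightly misaligned, a newcomer can land in the wrong genus. Building the family tree by a second method won't reveal this, because both methods read the same alignment. Agreement cannot vouch for a step that both tests inherit.

Keep that in mind when booking our microscopes for a job like this one.

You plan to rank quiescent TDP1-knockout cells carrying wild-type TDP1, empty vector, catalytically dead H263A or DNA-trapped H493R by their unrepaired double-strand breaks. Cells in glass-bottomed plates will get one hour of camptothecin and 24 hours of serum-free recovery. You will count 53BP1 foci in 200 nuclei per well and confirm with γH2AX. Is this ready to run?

Your measurement and its confirmation have a common source, so a fault there would pass into both unnoticed. The two stains correspond to the two tree methods, and the cell's damage signalling to the alignment. A line that marks its breaks poorly will look repaired twice over.

H263A does largely lose both kinds of foci while its breaks persist. At 24 hours it looks healthier than H493R, although its DNA is more broken. The evidence comes from one cell background, and faulty signalling is an untested explanation, but your ranking could come out backwards.

An alignment can be redone, whereas here you must bypass the shared step. Before booking, add neutral comets, which measure DNA breakage physically, for every line, especially those whose foci clear. Pilot from 25 µM camptothecin to get clear, unsaturated tails, and use the same dose for foci. Sample untreated cells, washout and 24 hours in at least three independent experiments. Rank by mean tail moment at 24 hours minus that of the matched vehicle control.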